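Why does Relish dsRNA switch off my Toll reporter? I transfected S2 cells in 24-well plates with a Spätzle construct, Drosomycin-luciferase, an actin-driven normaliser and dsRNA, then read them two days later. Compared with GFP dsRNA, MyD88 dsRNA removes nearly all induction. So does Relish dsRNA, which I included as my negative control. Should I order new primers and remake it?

Best answer: You are reading the Drosomycin promoter in Spätzle-stimulated S2 cells, where induction can require Relish as well as Dorsal. Your dsRNA may be fine, but Relish is unsuitable as a negative control.

Replace it with Imd or Kenny dsRNA, which should spare induction, and keep MyD88 as the blocking control. Verify that the replacements suppress an Attacin A reporter after four hours with heat-killed E. coli. If they also lower your Spätzle response, investigate unintended Imd stimulation. Results differ between labs, so test these knockdowns alongside Relish and Dorsal in your stock.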